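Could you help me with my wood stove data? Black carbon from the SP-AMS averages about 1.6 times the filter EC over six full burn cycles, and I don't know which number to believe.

I would provisionally use filter EC for the cycle averages and the SP-AMS for the time pattern. A factor of 1.6 is plausible between these methods, and both can be biased. I would check these causes in order:

- Collection efficiency may differ from calibration. Coated soot focuses into the laser better than bare Regal Black, which could explain the whole gap. Check that no correction was applied twice, then measure overlap with a beam width probe.
- Filter EC may be low. Potassium salts can make it evolve early, and very dark filters defeat the optical split. Inspect the thermograms and aim below about 15 µg/cm² of EC next time.
- Organic fragments may inflate BC. If C1+/C3+ exceeds the calibrant's ratio, especially at ignition, recalculate from C3+. If C5+ and larger clusters dominate during smoldering, the laser may be charring organics, so try only C1+ to C4+ for BC and its calibration, then recheck against the filters.
- Sampling may not match. Average over the exact filter times, excluding laser-off periods, with consistent dilution and flow corrections.

Start by plotting the six ratios individually. An increase with OA/BC suggests coatings or organic interference, an increase with filter loading suggests the EC split, and a constant offset suggests calibration or dilution.

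If that is inconclusive, sample Regal Black with both methods simultaneously. Agreement there points to something specific to the smoke, which an SP2 could help resolve, though its laser can also char organics. Until then, report both values and name the thermal protocol.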